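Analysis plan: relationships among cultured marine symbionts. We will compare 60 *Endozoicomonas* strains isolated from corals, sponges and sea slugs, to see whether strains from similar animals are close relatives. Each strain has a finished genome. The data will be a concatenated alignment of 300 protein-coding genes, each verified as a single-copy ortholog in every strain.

Large 16S datasets from this genus need special handling. A genome can hold divergent 16S copies, so one type is kept as a precaution. Even then, likelihood, parsimony and Bayesian trees differ on about two-thirds of their splits, so host specificity is claimed only for clades shared by all three.

Our alignment contains only single-copy protein genes. No 16S copy enters it, and that level of disagreement describes 16S trees. We will therefore skip copy filtering, infer the usual maximum-likelihood tree with bootstrap support, and map hosts onto its well-supported clades.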